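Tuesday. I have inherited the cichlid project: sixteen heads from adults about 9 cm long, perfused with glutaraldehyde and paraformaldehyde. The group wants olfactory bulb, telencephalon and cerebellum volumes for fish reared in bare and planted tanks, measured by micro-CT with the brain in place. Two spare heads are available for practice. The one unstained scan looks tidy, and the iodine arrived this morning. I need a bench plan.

What else in these heads will take up iodine? The lenses will, heavily, and they flank the forebrain. Two such dense bodies harden the beam, so simply soaking the heads could put a dark band across tissue I need. That tidy scan cannot predict this, and calibration won't undo it. The lenses must come out before staining.

I'll start with the spares.

1. I'll take baseline scans before cutting anything.
2. Keeping the head wet, I'll nick each eye where cornea meets sclera, cut the suspensory ligament and accommodatory muscle, and ease out the lens without pulling. The eye cups stay, so the optic nerves and brain aren't disturbed.
3. I'll leave the skull shut, since stain gets in through the skin, nostrils, mouth and neck.
4. Each head goes into 50 mL of 1% iodine and 2% potassium iodide (w/v) in water, stirred at room temperature and changed daily. Four days is my first guess.
5. At every change I'll scan the head, air and water with the same settings, then convert grey values using HU = 1000 × (g − g_water)/(g_water − g_air).
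6. I'll register each scan to its baseline and look for orbital streaks. The lens effect rests on limited observation, and its size is unknown.
7. I'll run line profiles through the olfactory bulbs, telencephalon, cerebellum and medulla, missing the ventricles, and log edge steepness, mean brain-to-cavity difference and interquartile range within the brain.
8. I'll stop once the slowest region I need is sharply bounded, high in contrast and past its peak range. A central dip may mean too little stain, though myelin matters too. The front may overstain while I wait.
9. I'll record each region's shrinkage as 100 × (initial width − final width)/initial width, expecting around 15% without buffer.

That should support tracing volumes, although I can't claim that brightness reflects tissue composition alone.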